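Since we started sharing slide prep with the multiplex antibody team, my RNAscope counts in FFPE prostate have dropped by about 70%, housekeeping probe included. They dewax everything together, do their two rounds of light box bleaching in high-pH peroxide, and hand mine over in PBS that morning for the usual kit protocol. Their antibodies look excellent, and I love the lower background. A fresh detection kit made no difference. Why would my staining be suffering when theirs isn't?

Bleaching before hybridization is almost certainly the cause, probably because high pH and peroxide degrade your RNA, leaving fewer intact sites for probe pairs. Most protein epitopes tolerate this, which is why their antibodies look fine and a new kit didn't help.

Take your slides out before bleaching. Shared dewaxing is fine with fresh xylene and ethanol, but collect yours from the last 100% ethanol, dry them and follow the kit protocol, including its own mild 10 minute peroxide block. This also removes the lesser suspect, waiting in shared PBS that may carry RNases.

To confirm, run your housekeeping probe on adjacent sections with your original prep, the shared prep without bleaching, and the full shared prep. If only the last drops, it's the bleach. If both shared preps drop, check their solutions and holding time.

You can still have low background. With tyramide detection, bleach between AMP 3 and the first HRP, when the amplifiers are assembled and no dyes are present. Rinse in PBS, then give 30 minutes on the light box in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Rinse thoroughly in sterile water, then wash buffer. Some loss is still possible, so compare housekeeper and dapB with and without bleach, and shorten it if counts fall.

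Alternatively, following DAPI, apply TrueBlack at 1:20 in 70% ethanol for 30 seconds, rinse in detergent-free PBS and use an aqueous mountant. It works well on prostate lipofuscin, though it can dim dots slightly, so compare with an unquenched slide. Keeping weak targets out of green also helps.

Recut the affected cases rather than restaining or normalizing to the housekeeper, because the damage is permanent and may differ between transcripts.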